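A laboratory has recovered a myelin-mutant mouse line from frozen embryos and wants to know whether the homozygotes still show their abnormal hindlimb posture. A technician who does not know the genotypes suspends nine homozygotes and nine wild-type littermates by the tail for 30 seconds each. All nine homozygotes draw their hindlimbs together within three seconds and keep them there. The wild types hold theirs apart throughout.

**Question 1. What is the standard first analysis, and is it adequate here?**

The standard analysis is to score clasping as present or absent and compare the genotypes, with each mouse counted once. It is adequate here. The counts can be reported directly, with Fisher's exact test if a formal comparison is wanted.

**Question 2. When would half a minute be too little, and which observation settles that concern?**

It is too little when animals that might be mildly affected look normal. Such mice may begin closing their legs only after a minute or two, so a negative call needs a continuous six-minute video, with hindlimb angles taken at 1–2 and 4–5 minutes. These homozygotes all closed within three seconds, which leaves no delayed response to uncover. Hanging them longer would add stress without changing the answer.

**Question 3. What should the laboratory record?**

It should record that the recovered homozygotes show immediate, sustained clasping in a 30-second test, consistent with severe impairment. Posture alone does not establish that peripheral nerves are the cause.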